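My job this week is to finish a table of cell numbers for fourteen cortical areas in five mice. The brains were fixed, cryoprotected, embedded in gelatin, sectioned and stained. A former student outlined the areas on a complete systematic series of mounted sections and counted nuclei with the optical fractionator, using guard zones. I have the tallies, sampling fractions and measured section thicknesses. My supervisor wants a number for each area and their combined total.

Sectioned cortex divided into many areas makes me ask whether the parts will add up to the whole. They can fall short by a quarter or more when the areas are physically cut out, transferred and homogenized for isotropic fractionation. That workflow needs calibration against an unsectioned hemisphere.

Here, though, the areas were only outlined, and the nuclei were counted in place on slides. No fragments were trimmed or carried to a homogenizer. These are stereological counts, so the recovery factor of about 1.4 has no place in them and would simply inflate the table.

I will use the ordinary optical fractionator formula for each area: N = nuclei counted × (1 / section sampling fraction) × (1 / area sampling fraction) × (1 / thickness sampling fraction). The last fraction is the disector height divided by the measured mounted thickness.

After the routine checks that outlines do not overlap and coefficients of error are acceptable, I will add the fourteen estimates within each mouse and report means and standard deviations across the five animals.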